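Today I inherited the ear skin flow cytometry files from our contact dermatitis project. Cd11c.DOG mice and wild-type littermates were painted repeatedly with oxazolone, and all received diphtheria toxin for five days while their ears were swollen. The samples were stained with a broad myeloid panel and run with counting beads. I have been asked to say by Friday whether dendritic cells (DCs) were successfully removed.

These counts reflect both cells killed and cells accumulating during inflammation. In lung, repeated CD11c-directed depletion can raise CD64+ inflammatory DCs above control levels, leaving MHCII+CD11c+ and CD11b+ totals flat despite conventional DC loss. Whether skin does this is uncertain, so I must check.

I will exclude macrophages using several markers, then separately count XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ DCs. For each, I will calculate 1 − (transgenic mean / wild-type mean). My verdict will rest on the first two populations, while the third may explain an unmoved total.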